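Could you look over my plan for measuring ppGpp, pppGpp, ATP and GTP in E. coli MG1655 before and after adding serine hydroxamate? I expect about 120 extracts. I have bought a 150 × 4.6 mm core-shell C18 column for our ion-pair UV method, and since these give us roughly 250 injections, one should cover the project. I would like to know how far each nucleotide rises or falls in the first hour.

A straight run through those samples could report too little ppGpp and wrongly suggest that pppGpp is absent. As early as injection 30–50, part of the ppGpp signal can spread into a flat component that escapes integration. Retained divalent metals probably cause this, and water or organic washes do little to dislodge them.

Your first priority is therefore regular chelation. While the column is new, measure the area, width and symmetry of a ppGpp standard, then recheck at ten-injection intervals however good ATP looks. Provided the manufacturer allows pH 8, stop every 20–25 injections and do the following.

1. Clear the mobile phase with 20 mL of 5% acetonitrile.
2. Apply 20–30 mL of 50 mM EDTA at pH 8.0.
3. Remove it without delay using 30 mL of 5% acetonitrile, so it cannot precipitate in stronger solvent.
4. Run your organic cleanup, then equilibrate with ion-pair reagent until retention stops drifting.

The volumes and interval are only starting suggestions. Wash more often if your standard deforms, and suspect damage if EDTA fails to restore it.

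Your second priority is to learn whether C18 can answer the question at all. Even a clean column may miss untreated ppGpp and all pppGpp, so spike pilot extracts at the levels you anticipate. If these are hard to quantify, measure both by isocratic strong anion exchange, leaving ATP and GTP on C18. Use a 150 × 4.6 mm, 5 µm column with 0.36 M ammonium phosphate (pH 3.4) plus 2.5% acetonitrile at 1.5 mL/min, reading 252 nm. Retention shortens over time, so verify identities with a spike every 10–20 runs. Collect about five OD600 units for untreated samples.

At harvest, filter quickly into cold acetic acid, because pelleting depletes ATP. Add standards to replicate frozen samples before extracting. Recovery equals (spiked area − unspiked area) / pure standard area, and each result is divided by its own value. You may lose about half your ppGpp.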